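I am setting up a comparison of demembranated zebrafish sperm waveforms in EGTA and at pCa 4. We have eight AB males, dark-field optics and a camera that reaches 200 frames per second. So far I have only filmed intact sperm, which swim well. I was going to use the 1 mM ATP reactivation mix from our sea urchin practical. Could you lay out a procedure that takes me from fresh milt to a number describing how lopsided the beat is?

Change the ATP before using any milt. Higher concentrations give faster beats from fewer sperm, and calcium makes the loss much worse. At pCa 4, even 150–200 µM can leave zebrafish sperm motionless while some still beat in EGTA. Why this happens is unknown.

1. Make a base of 30 mM HEPES-NaOH (pH 7.2), 5 mM MgSO₄, 50 mM potassium acetate, 1 mM DTT and 0.5% NP-40.

2. Dilute milt into 20 volumes of base with 0.1 mM EGTA. Store it on ice and finish within an hour.

3. Reactivate aliquots in 10 volumes of base with 50 µM ATP, 50 µM ADP and either 0.1 mM EGTA or 0.1 mM CaCl₂ (nominally pCa 4). The ADP makes frequencies more uniform.

4. Before recording waveforms, run both solutions at 50, 100, 150 and 200 µM ATP, leaving ADP unchanged. Note the proportion beating and the frequency separately. The cutoff rests on little evidence, so this checks it in your hands.

5. Take the concentration with the most steadily beating sperm in calcium and use it everywhere, even though the beat may be slow. This choice matters most. Should only the calcium samples fail, reduce ATP before blaming calcium alone.

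6. Record sperm stuck by the head, with tails free, at about 100 frames per second. Trace five or more frames covering one cycle.

7. Pool each flagellum's tangent angles and fit them against arc length as θ(s) = κs + b. Your asymmetry number is |κ|, which can reveal differences missed by a curvature ratio at one position.

8. Check that residuals oscillate symmetrically. If they are skewed, analyze flagellar regions separately.

Expect nearly symmetric beating in EGTA and slower, more lopsided beating in calcium. Give the proportion beating with each result, and do not treat the frequencies as physiological, since intact sperm beat much faster.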